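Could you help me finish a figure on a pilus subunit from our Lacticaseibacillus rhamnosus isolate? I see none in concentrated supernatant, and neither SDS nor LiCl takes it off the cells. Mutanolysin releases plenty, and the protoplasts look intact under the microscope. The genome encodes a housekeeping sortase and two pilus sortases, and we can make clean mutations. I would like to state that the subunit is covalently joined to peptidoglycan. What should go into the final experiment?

The essential addition is a strain in which sortase cannot act on your subunit. Everything you describe can occur without any sortase, since a tightly bound or entangled protein may withstand both washes and come free once the wall is cut apart. Your intact protoplasts make lysis unlikely, but cannot tell you what held the subunit there. We do not know how common such mimicry is, so test your own protein.

First, delete all three sortases or mutate the subunit's sorting motif. Removing just the housekeeping enzyme would leave two others that might still attach it. Also delete the subunit gene in a separate strain to validate your antibody.

Next, grow these strains with the parent and keep the supernatants. Divide each batch of cells four ways. Give one portion 0.5% SDS for 90 minutes at 25 °C, another 1 M LiCl for an hour at 42 °C, the third only buffer, and the fourth mutanolysin in 0.5 M sucrose with protease inhibitors. Keep both washes, as either may remove something the other leaves behind.

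Match the loading by optical density times culture volume, and verify that your washes extract a protein known to bind non-covalently.

Then read across all the lanes. Extra subunit in the mutant's supernatant or washes lets you report sortase-dependent or motif-dependent anchoring, according to the mutant used. The digest band need not vanish. Any material that washes gently off intact cells can reasonably be called not covalently wall-bound.

Should parent and mutant look alike, these fractions cannot answer you. Purify the walls and see whether the subunit remains after boiling in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry. Only chemical analysis shows the linkage itself.

For now, your legend can say that the subunit is tightly associated with the wall, as expected for sortase anchoring, but that strong non-covalent binding remains possible.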